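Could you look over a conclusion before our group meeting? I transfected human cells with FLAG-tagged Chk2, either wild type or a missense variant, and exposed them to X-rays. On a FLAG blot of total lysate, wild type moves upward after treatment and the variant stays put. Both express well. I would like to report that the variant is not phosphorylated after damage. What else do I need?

Hold that conclusion, because a small phosphorylated fraction can leave no visible shift even when wild type shifts nicely. Immunoprecipitate FLAG from several milligrams of untreated and irradiated lysate containing phosphatase inhibitors, including wild type, T68A and empty vector. Blot separately for phospho-T68 and FLAG. Any reproducible induced phospho-band counts as positive. Report "no detectable T68 phosphorylation" only if it is absent despite comparable recovery, responsive wild type and blank negative controls. I am adapting this from yeast Chk1, so dilute your irradiated wild-type sample to check sensitivity.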